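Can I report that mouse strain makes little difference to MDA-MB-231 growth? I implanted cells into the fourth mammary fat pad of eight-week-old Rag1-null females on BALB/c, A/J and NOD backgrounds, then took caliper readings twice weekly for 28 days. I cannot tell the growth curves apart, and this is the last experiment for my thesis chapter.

Only for that site, dose and period, and only if your intervals are narrow. This line can show strain differences subcutaneously that the fat pad hides. Conversely, losing host integrin α11 can matter only in the fat pad, so neither site suffices. Both patterns have limited support, so check yours.

Repeat with each strain randomized between flank and fat pad, keeping sex, age and inoculum equal. Fit log volume with strain, site, time, their interactions and a random mouse effect. Test strain by site, and present strain ratios with confidence intervals for each site.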